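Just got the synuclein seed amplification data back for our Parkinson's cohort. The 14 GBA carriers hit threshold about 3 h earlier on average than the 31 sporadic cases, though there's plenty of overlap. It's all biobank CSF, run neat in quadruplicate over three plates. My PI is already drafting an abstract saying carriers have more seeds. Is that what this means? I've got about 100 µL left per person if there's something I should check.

Not by itself. More seeds is one explanation, but time to threshold in neat CSF also depends on inhibitors in the fluid, particularly lipoproteins, and on how efficiently the seeds amplify. Either could differ in GBA carriers, and the same seed dose can reach threshold hours apart in different people's CSF. For now, the abstract can say that carriers showed faster seeding kinetics, provided the difference survives a proper analysis.

Do that first, as it costs no CSF. Use one value per person, such as the median of the four wells, and handle wells that never crossed consistently. Fit genotype with plate as a factor, and look at the confidence interval. If carriers were concentrated on one plate, that alone could give you 3 h. Then check age, disease duration, cognition, storage time, collection site and any recorded protein or red cell counts, since even invisible blood can lengthen lags.

The best use of the remaining CSF is endpoint dilution, which estimates seeding units from the fraction of positive wells and relies much less on speed. Try 1:3, 1:9, 1:27 and 1:81 in quadruplicate, which takes about 35 µL per person if you load 15 µL per well. Dilute in a single pool of seed-negative CSF to even out the matrix, and calculate the SD50, the dilution at which half the wells are positive. Pilot the range on a few samples, since CSF seeds can dilute out quickly. Run blinded, balance the groups across plates, and aliquot at the first thaw.

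If carriers stay positive to higher dilutions, your PI can reasonably claim a higher concentration of seeding units. If endpoints are similar and the time gap disappears in the shared matrix, inhibitors are the likely explanation. In that case, measure ApoA1 and ApoE in what's left, as higher combined levels tend to go with slower seeding. If carriers remain faster at similar endpoints, the seeds themselves may differ, although four wells per dilution can easily miss a twofold difference in amount.

CSF effects vary between assays, so to gauge yours, spike one fibril dose into several donors' seed-negative CSF alongside buffer, and see how the spread compares with your 3 h.

If 45 titrations are too many, do the 14 carriers and 14 matched sporadic cases, chosen without looking at their lag times.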